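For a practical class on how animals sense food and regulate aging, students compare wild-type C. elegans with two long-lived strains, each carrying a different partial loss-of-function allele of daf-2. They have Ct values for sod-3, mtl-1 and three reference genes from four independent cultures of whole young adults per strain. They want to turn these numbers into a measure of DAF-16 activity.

Use sod-3 and mtl-1 as the readout, and report −ΔΔCt for each. The reasoning has a biological part and an arithmetic part.

A transcript reports on DAF-16 only if it responds in the genotype being tested. That condition fails for these genes in young adults of the sensory mutant daf-10, where repressed targets must be measured too. Here both lesions are in daf-2. Weaker receptor signaling reduces DAF-16 phosphorylation, allowing it to enter the nucleus and raise both transcripts, so the standard reporters apply.

With efficient amplification, a starting amount Q becomes Q × 2^Ct at the detection threshold. Because that threshold is fixed, log2 Q equals a constant minus Ct. Subtracting the mean reference Ct from the reporter Ct gives ΔCt and removes differences in RNA input. Subtracting the wild-type ΔCt from the mutant ΔCt cancels the constant, leaving log2 fold change = −ΔΔCt.

Test the differences using one ΔCt per gene per culture. A reproducible rise in both genes supports increased DAF-16 activity in that strain.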